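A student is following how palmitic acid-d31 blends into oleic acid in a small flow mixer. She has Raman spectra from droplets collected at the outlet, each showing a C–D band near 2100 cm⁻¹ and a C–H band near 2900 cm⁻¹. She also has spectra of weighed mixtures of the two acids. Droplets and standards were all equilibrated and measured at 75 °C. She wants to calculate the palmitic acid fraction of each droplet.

A Raman band sums contributions from the molecules in the focus, so its area reflects their number and its shape reflects their conformations. Standards must therefore share the sample's physical state.

That requirement can fail in palmitate-loaded cells, whose ordered droplets give a narrow C–D band that palmitic/oleic acid mixtures do not reproduce. Such cells need phospholipid references made from DPPC-d62 and DOPC. At 75 °C, however, both acids are molten and miscible, and the standards are the same material as the droplets. Ordinary calibration applies.

Let f be the mole fraction of labeled acid and N the number of molecules sampled. The baseline-corrected areas are

A(CD) = aNf and A(CH) = bN(1 − f),

where a and b are response factors. Dividing eliminates N:

R = A(CD)/A(CH) = Kf/(1 − f), with K = a/b.

Plot R against f/(1 − f) for the weighed mixtures, confirm linearity, and take the slope as K. Rearranging gives each droplet's fraction:

f = R/(K + R).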